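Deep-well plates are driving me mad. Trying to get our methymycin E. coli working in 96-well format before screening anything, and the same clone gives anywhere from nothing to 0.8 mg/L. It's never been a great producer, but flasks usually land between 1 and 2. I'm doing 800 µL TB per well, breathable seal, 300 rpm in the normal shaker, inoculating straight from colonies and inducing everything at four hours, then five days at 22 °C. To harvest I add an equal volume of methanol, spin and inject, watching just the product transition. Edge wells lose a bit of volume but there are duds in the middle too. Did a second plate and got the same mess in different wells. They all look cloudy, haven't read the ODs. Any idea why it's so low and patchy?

Oxygen limitation is my best bet for the low titres, with uneven growth at induction causing the patchiness. At 300 rpm, a normal shaker may barely mix 800 µL, and colony inocula can reach very different densities in four hours.

Grow overnight seeds, dilute to an OD600 of about 0.05, and use 300 to 400 µL in square 2 mL wells. Read a few spare wells and induce at the OD that works in flasks, cooling to 22 °C first. Check the shaker's orbit too: 300 rpm works well at 50 mm, is more marginal at 25 mm, and a 3 mm shaker needs around 900 to 1,000 rpm. Humidify the chamber and fill the outer wells with water.

To separate the causes in one run, induce a flask and dispense replicates at 300, 500 and 800 µL, keeping the remainder shaking as your control. Add some colony-inoculated wells at 800 µL. Tighter replicates from the flask implicate inoculation and timing, while better titres at lower volumes implicate aeration.

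At harvest, read OD and pH, add an internal standard such as erythromycin, and monitor 10-deoxymethynolide and YC-17 too. Accumulating aglycone points to glycosylation, while YC-17 points to the oxygen-dependent PikC step. If duds persist at normal density, check plasmid retention. If titres stay low, screen in 24-well deep plates with 2 mL cultures.

If you later want to raise the flask titre too, sugar supply can be limiting even with no leftover aglycone, since adding sugar genes can depress polyketide output. If total molar output is far below a matched strain without them, try deleting rmlC, wecDE and vioAB where present, as they drain desosamine's precursor.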